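To check an enzyme engineered to help build unnatural amino acids into proteins, researchers add it to cell extract and watch for a fluorescent product. With tobacco extract and azido-phenylalanine, however, the glow appears without the enzyme, probably because plant enzymes do its job. A useless preparation can pass.

Any material borrowed from life may come with an unlisted equivalent of the thing being tested. Consider a malaria laboratory studying exflagellation, in which male parasite cells release whip-like gametes.

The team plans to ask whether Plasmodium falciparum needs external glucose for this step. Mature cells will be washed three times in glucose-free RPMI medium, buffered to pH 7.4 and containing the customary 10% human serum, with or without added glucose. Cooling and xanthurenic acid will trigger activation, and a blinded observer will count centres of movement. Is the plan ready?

Again, a natural mixture sits on both sides of the comparison, where it can stand in for the missing ingredient. As the extract brings its own activity, serum brings blood sugar, about 500 micromolar after dilution. That supports full exflagellation, so the team would see two lively samples and wrongly declare glucose unnecessary.

The obvious repair has a catch that no analogy would predict. Without serum, exflagellation swings widely between experiments even when glucose is abundant, apparently because the cells need another, unidentified component.

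The plan should instead use 0.1% serum, just 10 microlitres per 10 millilitres, throughout washing and activation. This contributes about 5 micromolar glucose, a twentieth of the half-maximal requirement. Since these values rest on one strain, the team should confirm with its own serum, in three cultures, that exflagellation is full with glucose and absent without.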